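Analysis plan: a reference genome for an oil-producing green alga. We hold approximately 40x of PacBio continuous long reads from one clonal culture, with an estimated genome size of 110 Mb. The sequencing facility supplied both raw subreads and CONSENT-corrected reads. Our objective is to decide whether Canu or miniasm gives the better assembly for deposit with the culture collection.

Feeding both assemblers the corrected file could wrongly condemn Canu. With CONSENT replacing its own correction, Canu can lose over 90% of its contiguity and about a third of its length, even where miniasm performs well. Canu will therefore receive raw subreads. Because correction can also fragment miniasm assemblies, miniasm will run twice, once on corrected reads and once on raw reads followed by polishing. Prior evidence is limited and simulations can reverse rankings, so we will choose using contiguity, total length and base accuracy on our complete real dataset.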